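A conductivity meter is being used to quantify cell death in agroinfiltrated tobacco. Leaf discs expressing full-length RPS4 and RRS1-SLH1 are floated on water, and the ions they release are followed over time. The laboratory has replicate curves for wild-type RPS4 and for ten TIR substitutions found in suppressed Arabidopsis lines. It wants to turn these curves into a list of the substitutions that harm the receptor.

Calling every variant with a wild-type curve harmless could discard real signaling mutants. Conductivity reports leakage from dying cells, and an overexpressed pair can kill cells despite a faulty TIR domain. Excess protein may make up the deficit, or the complex may signal differently. Measuring that death more precisely cannot recover a defect that does not alter it. You therefore need a second condition in which death depends on the domain alone.

1. Introduce each substitution into RPS4 residues 1–250 with C-terminal GFP, to match your full-length set. This works only for changes within an autoactive fragment.
2. Express the fragments without partner or effector, with wild-type fragment and GFP controls on each leaf. Cut equal discs before collapse, rinse them and follow leakage. Inspect the remaining patches at about three days.
3. Measure full-length variants with RRS1-SLH1 and, separately, with RRS1 plus AvrRps4. Exclude wild-type RRS1 from the first mixture, because it suppresses autoactivity.
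4. Immunoblot both formats before collapse, because missing protein would also flatten a curve.
5. Compare each variant with wild type in the same format. Since one format can hide a defect, reproducibly lower leakage in either, with normal accumulation, establishes impairment. Loss in both is most convincing. Loss in the fragment alone indicates a TIR defect undetected by the pair. Activity in both leaves a candidate passenger.
6. Cross lines carrying discordant variants or candidate passengers to an rrs1 knockout and to an rrs1 rps4 double knockout. The autoactive allele is recessive, and only the first cross supplies working RPS4. Stunted, defense-expressing progeny from the first and healthy progeny from the second therefore show that the RPS4 change causes suppression.

The evidence for this approach is narrow, and the fragment might respond to changes that plants tolerate. Run a known neutral variant, if one exists, as a check.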